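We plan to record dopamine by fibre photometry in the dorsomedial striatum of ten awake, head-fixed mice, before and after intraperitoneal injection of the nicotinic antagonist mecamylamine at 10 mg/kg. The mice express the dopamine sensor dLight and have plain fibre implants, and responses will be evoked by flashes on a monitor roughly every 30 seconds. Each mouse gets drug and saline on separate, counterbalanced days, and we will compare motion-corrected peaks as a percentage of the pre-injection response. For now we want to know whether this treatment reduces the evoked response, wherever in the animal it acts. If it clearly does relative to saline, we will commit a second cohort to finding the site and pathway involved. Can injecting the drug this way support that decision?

The signal begins with light entering the eye, and mecamylamine could alter it there, since ganglionic blockade affects the pupil and eyelid, and the retina has its own nicotinic receptors. Further along, this substantial dose could lower arousal or blood pressure, weaken the drive to dopamine neurons, or reduce release from their terminals. These possibilities would undermine a claim about striatal receptors, but each is a real way for the treatment to reduce the response. Separating them is the second cohort's job.

What matters now is whether the recorded peak could shrink while evoked dopamine stays the same. Released dopamine must first bind dLight, which is built from a dopamine receptor and is not an expected target of a nicotinic channel blocker. The fluorescence then crosses tissue whose blood content may change. However, a sustained change in absorption scales the transient and its baseline together, so it should largely cancel in ΔF/F. A fall in resting dopamine would lower baseline fluorescence and, if anything, enlarge the normalised peak.

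At the fibre, stray monitor light could add to the signal, but it should be similar before and after injection in a head-fixed mouse, so it would dilute a reduction rather than create one. Changes in movement are addressed by head fixation and motion correction. Because the drug is given intraperitoneally, no injected fluid disturbs the tissue under the tip.

Finally, bleaching, habituation and injection stress could all lower later peaks. These also occur on the saline day, while counterbalancing handles order and each mouse's own baseline removes differences in expression and coupling. Ten paired comparisons are reasonable for the clear effect being sought.

A clear reduction relative to saline would therefore justify the second cohort, and the experiment should go ahead as planned.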